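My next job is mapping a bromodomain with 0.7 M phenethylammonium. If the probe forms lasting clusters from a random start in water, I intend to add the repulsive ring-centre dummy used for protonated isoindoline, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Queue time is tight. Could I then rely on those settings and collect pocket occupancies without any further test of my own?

Most people would copy the parameters and submit. Isoindoline carrying that dummy does spread evenly, probably thanks to the dummy, but I have a different probe and concentration. That makes it my first thing to try, and I still need a control. I'll repeat the roughly 20 ns dispersed water run, adding only the uncharged dummy with its other interactions zeroed, and compare ring-centre distributions, cluster sizes and ring angles. If the clusters disappear, I'll check bulk mixing and pocket access with the protein, and submit production when both pass.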